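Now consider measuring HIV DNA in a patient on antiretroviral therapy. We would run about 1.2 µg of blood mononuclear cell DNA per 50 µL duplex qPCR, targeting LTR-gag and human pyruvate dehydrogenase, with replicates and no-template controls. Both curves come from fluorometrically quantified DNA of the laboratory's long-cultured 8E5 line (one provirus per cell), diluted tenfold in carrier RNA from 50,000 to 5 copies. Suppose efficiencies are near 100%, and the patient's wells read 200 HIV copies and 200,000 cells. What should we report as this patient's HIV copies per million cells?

My arithmetic gives 200 copies in 200,000 cells, or 1,000 per million, and 1.2 µg of DNA is roughly 180,000 cells, so the denominator looks sensible despite lying above the top standard.

The numerator, though, depends on this 8E5 stock still carrying one provirus per cell. I can't assume that after long culture, because 8E5 is unstable and cells that have lost proviral sequence can overgrow the rest. Fluorometry measures total DNA and would miss this. Efficiencies would also remain near 100%, since every dilution is short by the same factor. Nor does the reference gene correct it, because those cells keep their pyruvate dehydrogenase.

A few percent loss wouldn't matter, but severalfold loss is realistic here. If only a fifth of the cells retained the target, the standard labelled 200 copies would contain 40, and the patient's true value would be 200 per million.

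I would therefore not report 1,000 copies per million as an absolute result, since it is probably an overestimate, by a factor these data cannot reveal. I would measure HIV copies per cell in this DNA stock by digital PCR, using a reference of verified copy number, and multiply 1,000 by that fraction, or rerun against an independently validated standard.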